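When can I trust a with-and-without comparison? I've been reading about honey, where catalase is added to destroy peroxide and the lost antibacterial activity is called peroxide's. Catalase can also blunt another component, methylglyoxal, so peroxide's share comes out too large.

Channel physiologists have similar trouble when they join two engineered cysteines with peroxide. Some current can be lost through one unpaired cysteine, possibly by irreversible oxidation, exaggerating what the join does. Both comparisons hide two effects inside one number.

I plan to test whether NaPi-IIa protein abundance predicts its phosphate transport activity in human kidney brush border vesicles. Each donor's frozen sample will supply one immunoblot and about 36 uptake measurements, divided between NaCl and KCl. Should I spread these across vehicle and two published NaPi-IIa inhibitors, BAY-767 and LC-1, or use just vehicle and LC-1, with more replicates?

My activity figure is another difference produced by a reagent, and it will absorb any neighbouring process that the reagent suppresses. Related phosphate carriers sit where methylglyoxal and the unpaired cysteine did. I could end up plotting one protein against several proteins' work, then blaming a poor correlation on regulation.

The pharmacology settles it. LC-1 inhibits all three SLC34 transporters, inflating the human NaPi-IIa share by some 20–40 percentage points, however often I replicate. BAY-767 is selective, so I'll use both, after titrating to 100 µM on pooled vesicles. With KCl backgrounds subtracted, BAY-767 minus LC-1 gives NaPi-IIb/c, and the LC-1 residue gives non-SLC34 uptake. Only vehicle minus BAY-767 gets plotted against the blot.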